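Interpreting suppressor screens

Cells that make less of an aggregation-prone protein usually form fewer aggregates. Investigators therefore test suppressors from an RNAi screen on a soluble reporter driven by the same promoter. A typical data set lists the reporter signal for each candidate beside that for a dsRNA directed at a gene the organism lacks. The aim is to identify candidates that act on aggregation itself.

This design contains no measurement of undisturbed expression. The control dsRNA may itself lower the reporter through a single accidental host match, so candidates that equal it may be lowering expression just as much. Documented evidence is slight, and each control needs its own test. Compare it with untreated cells and an unrelated control dsRNA, all induced identically, measuring per-cell intensity in independent experiments. Replace it if it alone is low. If both controls fall equally, retain a dose-matched baseline. Read "same as control" as "no effect" only after this validation.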